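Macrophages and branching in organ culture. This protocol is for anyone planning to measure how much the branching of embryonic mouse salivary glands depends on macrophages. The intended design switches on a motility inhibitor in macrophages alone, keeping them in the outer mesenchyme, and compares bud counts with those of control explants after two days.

Cells that cannot move can still secrete and signal. In fly embryos, trapping hemocytes can impair nerve cord condensation more than removing them does. In glands, this is an untested risk.

1. Add macrophage-depleted explants and stain throughout, because leftover cells could still act.
2. Image about ten age-matched explants per group, scoring buds, macrophage location and damage, to expose harm where cells collect.
3. Compare the deficits, since blocking could mislead in either direction. If depletion is worse, investigate escaping cells, distant action or depletion side effects. If they match, use either. If blocking is worse, use depletion.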